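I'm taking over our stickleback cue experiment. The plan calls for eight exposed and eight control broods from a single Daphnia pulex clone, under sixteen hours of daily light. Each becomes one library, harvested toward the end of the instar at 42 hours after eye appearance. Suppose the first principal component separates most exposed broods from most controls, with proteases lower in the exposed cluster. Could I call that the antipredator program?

Genetic background would be the first objection at lab meeting, but these are all one clone. I'm less comfortable about assigning biological state by stopwatch. When a large program switches on over a short interval, samples just before and just after the switch look very different. Any imbalance between groups can make that difference resemble a response.

For late-instar juveniles, that program is preparation for molting. My exposed cluster could simply contain the slower broods, with low proteases because the premolt rise is still ahead of them. I'd be labeling ordinary development as defense. Cue might cause such a lag, but that's unproven, and chance could also sort them unevenly.

So the plot alone wouldn't justify the claim. Same-instar broods, however well timed, can split into molt sub-stages with more influence on expression than the cue has. I'll color the plot by kkv and nvd1, which are low after a molt, intermediate in transition and high in premolt. If they follow the clusters, I'll count each treatment's broods per sub-stage and compare only where both have replicates.

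Next I'll derive a phase score from the first principal component of the markers' variance-stabilized counts, and use a likelihood-ratio test to ask whether treatment adds anything to phase. If the scores don't overlap between treatments, I'll report that the two can't be separated.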